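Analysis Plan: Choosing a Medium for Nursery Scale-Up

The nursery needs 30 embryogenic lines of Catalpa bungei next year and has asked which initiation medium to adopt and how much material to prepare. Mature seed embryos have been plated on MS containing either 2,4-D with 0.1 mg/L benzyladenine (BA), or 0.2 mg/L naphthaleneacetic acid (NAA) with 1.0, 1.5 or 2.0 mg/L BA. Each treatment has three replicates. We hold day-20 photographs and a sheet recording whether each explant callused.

The primary outcome will be the proportion of explants bearing green, compact callus, the precursor of embryogenic tissue. We will rescore the photographs as green, yellow, brown or no callus and summarize by replicate. The existing sheet could mislead, because 2,4-D with little BA tends to give brown tissue that will not survive subculture.

We anticipate that 1.5–2.0 mg/L BA will lead, with slightly over half the explants green. Near ties will go to the medium with less browning.

Absence of embryos at day 20 will not count as failure. Green callus will proceed to DKW (2.0 mg/L BA, 1.0 mg/L zeatin, 0.1 mg/L NAA) in 16-hour days. Its yellow-green growth will return to MS salts (1.5-strength, with 1.5 mg/L BA, 0.2 mg/L zeatin, 0.1 mg/L NAA) for scoring 20 days later.

Required explants will equal 30 divided by the product of the three stage rates. An overall yield near one in twenty-five implies about 750, before any safety margin. That expectation rests on limited evidence, so we will substitute our own rates and verify embryo formation before ordering.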